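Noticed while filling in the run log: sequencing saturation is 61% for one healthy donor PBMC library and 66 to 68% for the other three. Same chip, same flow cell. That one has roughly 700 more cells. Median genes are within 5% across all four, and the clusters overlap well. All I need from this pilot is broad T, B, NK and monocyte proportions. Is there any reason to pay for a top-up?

No, I wouldn't pay for a top-up. A library with more cells gets fewer reads per cell from a similar share of the flow cell, so fewer molecules are read twice and saturation comes out a little lower. That fits your 61% against 66 to 68%, and the matching median genes and overlapping clusters show it has cost you very little.

T cells, B cells, NK cells and monocytes can be identified at much lower saturation than this. Extra reads would mostly be duplicates, and the precision of your proportions depends on how many cells you captured, which more sequencing would barely change.

Go ahead and annotate the four libraries together, using CD3D and TRAC for T cells, MS4A1 and CD79A for B cells, GNLY and KLRD1 without CD3D for NK cells, and LYZ with CD14 or FCGR3A for monocytes. Assign labels by cluster, since individual cells often miss a marker, and take a little care at the NK boundary because cytotoxic T cells share several of those genes. Then report each type as a fraction of that library's cells after QC and doublet removal.

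For the run log, "Saturation 61%, consistent with higher cell recovery; median genes within 5%; no top-up needed" covers it.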